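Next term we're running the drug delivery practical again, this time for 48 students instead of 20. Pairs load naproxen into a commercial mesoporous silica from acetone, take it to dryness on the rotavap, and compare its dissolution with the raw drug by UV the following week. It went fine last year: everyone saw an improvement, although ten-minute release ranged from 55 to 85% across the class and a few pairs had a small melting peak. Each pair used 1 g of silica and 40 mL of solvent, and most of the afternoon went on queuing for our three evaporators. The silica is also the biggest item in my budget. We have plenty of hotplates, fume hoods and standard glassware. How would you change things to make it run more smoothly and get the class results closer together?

I'd drop the rotavaps and switch to incipient wetness loading at quarter scale. Students add only enough solution to fill the pores, so there is no queue and less drug dries on the outside, the likely source of those melting peaks. At 250 mg per pair, you'll need 6 g of silica, against 10 g last year.

Provide predried silica from one lot and a tightly capped stock of naproxen in acetone at 100 mg/mL. Each pair adds three 0.15 mL portions dropwise to the silica in a glass vial, giving about 15% loading. That suits a pore volume of roughly 0.8 mL/g or more. Use glass syringes, because acetone drips from ordinary pipettes. The powder should stay loose, and a paste means they have added too much at once.

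Have them mix for two minutes after each addition, then dry for ten minutes in the hood on a hotplate at about 40 °C, keeping the stock well away. Dry all the vials together overnight and store them over desiccant, since a humid week can encourage crystallisation.

For dissolution, keep last year's medium and standardise the drug dose, stirring, sampling times and immediate filtration. Give everyone the same sieved raw drug, and have pairs assay their powder so release reflects actual content.

Trial it once beforehand, making enough extra to serve as a class reference and a spare for spills.

If you'd rather keep an evaporation step, try distilling the solvent off the stirred slurry at atmospheric pressure, using a water bath in the hood, then vacuum drying all the samples together. Boiling solvent may leave fewer crystals than cool vacuum evaporation by keeping the drug dissolved longer. That is uncertain for naproxen, so trial both acetone and ethyl acetate and check release after a week's storage.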